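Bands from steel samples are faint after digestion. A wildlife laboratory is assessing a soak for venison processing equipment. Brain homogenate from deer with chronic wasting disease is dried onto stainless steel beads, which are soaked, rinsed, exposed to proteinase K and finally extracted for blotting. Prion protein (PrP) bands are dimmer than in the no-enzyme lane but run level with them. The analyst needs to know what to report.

The cause may be true resistance, since PrP digested while dried on steel can persist without losing the usual 6–8 kDa. Rejecting such bands risks a false negative.

To resolve it, process uninfected deer homogenate on matching beads. Its PrP must be plainly visible without enzyme and vanish with it, so titrate the enzyme until it clears. Report any PrP remaining on infected beads under those conditions as residual contamination, whatever its position. Evidence for unshifted survival comes from one mouse strain, so use water-treated beads to learn how deer material behaves.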